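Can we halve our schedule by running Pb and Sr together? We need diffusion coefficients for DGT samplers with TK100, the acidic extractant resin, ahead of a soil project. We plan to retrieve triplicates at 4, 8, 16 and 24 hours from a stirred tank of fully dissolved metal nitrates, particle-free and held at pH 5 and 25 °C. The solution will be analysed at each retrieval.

Sharing a run would be risky if the collector could enlarge the supply of one analyte by acting on its surroundings. That requires a bound reserve for it to release. Soil has one, and TK100 gives about three to ten times the Chelex Pb value there, probably because its protons liberate sorbed metal.

Your tank has no Pb-bearing solids. The metal is already dissolved and you are measuring its concentration, so there is no hidden reserve to inflate uptake. Run both elements together on the twelve samplers. Plot recovery-corrected mass against time for each, then multiply the slope by the diffusion layer thickness and divide by window area and solution concentration to obtain the coefficient.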